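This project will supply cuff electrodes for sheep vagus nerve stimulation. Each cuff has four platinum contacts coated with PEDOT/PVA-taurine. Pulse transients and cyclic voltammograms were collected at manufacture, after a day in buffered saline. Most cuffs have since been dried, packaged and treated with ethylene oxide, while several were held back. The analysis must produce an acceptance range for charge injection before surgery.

**Primary outcome.** The acceptance range will come from the charge injection limit of sterilised, aerated and fully rehydrated cuffs. Processing is expected to lower this limit, so manufacturing records could promise too much charge and make normal cuffs appear faulty.

**Measurement.** We will deliver charge-balanced biphasic pulses under the original test conditions. Current will increase until the end-of-cathodic-phase voltage, less the access voltage, equals −0.6 V versus Ag/AgCl. That current multiplied by phase width and divided by geometric area gives the limit.

**Analysis.** Contacts will be averaged per cuff. Processed cuff means will define the expected value and tolerance, and each cuff's after-to-before ratio will describe its loss. Storage capacity is secondary and cannot qualify a cuff, because it may hold steady at first despite poorer pulse performance.

**Uncertainty.** Support for the expected decline is sparse and does not separate drying from gas exposure. The reserved cuffs will therefore be dried, rehydrated and retested as controls. Polarisation will be checked again on the nerve at the working pulse width.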